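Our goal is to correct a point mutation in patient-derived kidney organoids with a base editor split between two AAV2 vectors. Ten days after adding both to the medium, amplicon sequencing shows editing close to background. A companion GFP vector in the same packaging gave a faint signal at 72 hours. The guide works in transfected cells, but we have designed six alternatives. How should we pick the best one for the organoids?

Editing percentages depend on delivery as well as guide activity, and a split editor needs both halves in one cell. AAV2 reaches few cells in kidney cultures, so every guide could look inactive. Compare AAV6-GFP with AAV2-GFP at 100,000 vector genomes per cell, checking flow cytometry and sections against untreated organoids at 72 hours. If AAV6 covers much more tissue, as expected, move both halves into it before ranking guides. Sequence over several weeks, because editing may stay in single-digit percentages even when the reporter looks widespread.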